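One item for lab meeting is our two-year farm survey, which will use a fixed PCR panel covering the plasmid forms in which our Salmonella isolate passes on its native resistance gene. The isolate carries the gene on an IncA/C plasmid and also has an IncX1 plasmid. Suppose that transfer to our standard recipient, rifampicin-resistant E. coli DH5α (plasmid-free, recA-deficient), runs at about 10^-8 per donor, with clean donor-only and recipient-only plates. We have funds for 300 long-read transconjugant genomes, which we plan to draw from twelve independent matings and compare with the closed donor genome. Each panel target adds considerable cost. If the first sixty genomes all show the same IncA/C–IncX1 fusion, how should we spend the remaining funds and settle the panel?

Sixty identical genomes would seem to justify stopping, since sixty independent events would put alternatives below about five percent. They might be siblings, which is plausible at such a low transfer rate, but that explanation fades if they span your twelve matings. Spontaneous resistant mutants are also a poor explanation, given the clean controls and a fusion plasmid in the sequenced recipients.

What all twelve matings share is DH5α, and a recipient also determines which incoming molecules survive to be counted, though labs report mixed results on whether changing the strain changes the products recovered. A rate of 10^-8 suggests that the gene needs a rare rearrangement to travel, probably using the IncX1 transfer machinery. Fusion is one route, but the gene could also transpose onto IncX1, or a fusion could arrive and then separate into different products. Cointegrates made by replicative transposition carry repeated sequences at their junctions, and RecA can resolve them. Your recA-deficient strain may therefore be preserving an intermediate that farm bacteria would take apart. DH5α is also known to lack EcoKI restriction, so it may accept large plasmids that other hosts would cut.

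That is a risk I cannot dismiss from your facts. Another 240 genomes from the same strain would not test it, and a fusion-junction assay could read negative for two years while the gene spread in another form. I am confident that changing the recipient is the better purchase, though much less sure which forms will emerge.

I would stop sequencing DH5α and spend the remainder on independent matings into a few recombination-proficient recipients representing the survey, including susceptible farm E. coli and Salmonella marked for selection. Sequence about twenty transconjugants per recipient first, then direct the rest towards the hosts that yield new structures, comparing each with the closed donor genome.

Fix the panel only after that, choosing the resistance gene plus the smallest set of targets that distinguishes the forms recurring across independent matings. If those hosts also return only the same fusion, the gene and one fusion junction will do.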